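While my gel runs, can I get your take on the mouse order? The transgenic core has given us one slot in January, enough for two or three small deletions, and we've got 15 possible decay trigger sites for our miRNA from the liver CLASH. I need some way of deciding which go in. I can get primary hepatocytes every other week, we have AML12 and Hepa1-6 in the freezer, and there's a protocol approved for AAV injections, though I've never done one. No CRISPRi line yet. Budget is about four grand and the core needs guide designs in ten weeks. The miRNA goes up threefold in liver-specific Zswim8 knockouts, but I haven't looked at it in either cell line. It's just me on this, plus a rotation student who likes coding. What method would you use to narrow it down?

I'd run an siRNA screen, then confirm the best sites directly. Knocking down a real trigger should raise the miRNA, and ten weeks is tight for setting up CRISPRi or AAV.

Spend the first two weeks knocking down Zswim8 in AML12, Hepa1-6 and primary hepatocytes. Use whichever line shows a clear rise, or hepatocytes if neither does. Meanwhile, have your student pick out UTR or noncoding RNA sites with a perfect seed match, at most seven consecutive mismatches after it, at least six consecutive pairs in the miRNA's last 13 nucleotides, and both paired segments conserved. Rank by RNAhybrid energy for the miRNA's 3′ region alone, most negative first. That pairing usually drives decay, whereas CLASH counts mainly show binding. This may not hold everywhere, so check that known triggers in your CLASH rank well.

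In weeks three to five, test up to ten top candidates expressed in your cells with siRNA pools at 10 to 20 nM, which should take roughly half your budget. Include nontargeting and Zswim8 controls, harvest at 72 to 96 hours, and check knockdown. You want the mature miRNA up with its passenger strand unchanged. With a ceiling around threefold, a reproducible 1.5-fold counts, as triggers can share the job.

Use weeks six to nine to delete the best three sites with Cas9 and paired synthetic guides, assaying bulk cells. This also tests the guides you'll give the core. If only hepatocytes respond, use site-blocking oligos there instead.

Send deletions of about 50 to 100 bases that avoid coding sequence, splice sites and polyadenylation signals. If nothing scores, go with the conserved sites with the strongest 3′ pairing, especially those whose transcripts are expressed in liver but lost in culture.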